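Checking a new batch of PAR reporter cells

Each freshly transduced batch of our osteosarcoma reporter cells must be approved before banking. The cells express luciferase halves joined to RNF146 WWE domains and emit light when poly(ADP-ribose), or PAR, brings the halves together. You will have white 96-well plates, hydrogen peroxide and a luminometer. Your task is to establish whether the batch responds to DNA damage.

1. Plate 10,000 cells per well a day early, using eight replicates to average out well variation.
2. Include matched cells with the R163A WWE mutation on the N-terminal half. This domain cannot bind PAR, so these cells expose effects on luciferase itself.
3. **Challenge with 25–50 µM peroxide for 30 minutes, alongside vehicle.** The response grows from about 12.5 to 50 µM and is suppressed beyond that. The hundreds of micromolar used for blots could make you discard a good batch.
4. For unfamiliar cells or conditions, test a twofold series spanning roughly 3–200 µM and select from its rising portion, because the ceiling is known from only one line.
5. Exchange into medium with 150 µg/mL D-luciferin and measure after four minutes. One reading suffices.
6. Divide each line's treated mean by its vehicle mean to allow for differing baseline brightness. An increase confined to the sensor indicates PAR. A shared decrease indicates interference, so retry with less peroxide.
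7. Verify specificity before banking. PARP inhibition should reduce the light, and blocking PAR breakdown with a PARG inhibitor should increase it.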